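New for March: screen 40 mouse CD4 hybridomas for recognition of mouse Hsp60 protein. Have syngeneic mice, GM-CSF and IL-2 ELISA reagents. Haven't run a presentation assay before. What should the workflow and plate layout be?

I'd screen on bone marrow DCs with an overnight IL-2 readout. DCs make their own Hsp60, so a good hybridoma may respond without added protein. Include hybridoma-only wells to reveal this, and don't select on fold increase alone.

Grow marrow in 20 ng/ml GM-CSF, feed on days 3 and 6, and harvest loosely adherent cells on day 7 or 8. Two mice should suffice. Pulse 50,000 DCs per well with 10–20 µg/ml low-endotoxin Hsp60 for four hours, then add 100,000 log-phase hybridoma cells, for 200 µl total. Collect supernatants at 20–24 hours, freezing half for repeats.

Give each hybridoma one row of a 96-well plate, with triplicates of cells alone, unloaded DCs, DCs plus Hsp60, and plate-bound anti-CD3 (coated at 5 µg/ml). That makes five plates, plus a sixth for DCs alone with and without protein and, ideally, a known hybridoma with its antigen. Pilot that pair first, and check CD3 and CD4, which hybridomas readily lose.

Retest hits at 0.1–30 µg/ml against a similarly purified irrelevant protein, since bacterial contaminants such as GroEL can stimulate. Irradiated splenocytes (500,000 per well) are a quicker, though less sensitive, APC alternative.

Keep anything that responds to unloaded DCs but is silent alone, and retest it on splenocytes, where a lower baseline may reveal a response to added protein. Follow up with class II blockade versus isotype on both unloaded and loaded DCs, MHC-mismatched DCs and overlapping peptides, then Hsp60 knockdown to test endogenous recognition.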